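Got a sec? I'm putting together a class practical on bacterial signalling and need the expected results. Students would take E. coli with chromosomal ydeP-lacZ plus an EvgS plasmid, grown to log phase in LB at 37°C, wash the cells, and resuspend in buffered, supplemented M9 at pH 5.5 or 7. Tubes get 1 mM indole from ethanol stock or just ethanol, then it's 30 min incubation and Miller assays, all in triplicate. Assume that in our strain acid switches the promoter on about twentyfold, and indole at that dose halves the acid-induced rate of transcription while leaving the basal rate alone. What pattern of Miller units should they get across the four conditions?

Miller units measure accumulated active β-galactosidase per unit of cell density, so the signal includes enzyme carried over from LB plus whatever is made during treatment. Because the enzyme is stable, halving transcription halves only the new contribution. With strong induction, the starting stock is small enough that the total still falls by nearly half. It does matter what twentyfold means, however. If it describes the instantaneous transcription rate, 30 minutes of slow growth might yield only a roughly three- to sevenfold rise in units.

Indole could also lower the signal without acting on the promoter, by impairing protein synthesis in acid-stressed cells or inhibiting the enzyme. Either would need to approach 50% to mimic the proposed effect. Direct inhibition is unlikely because the assay dilutes the sample into neutral buffer. Indole can carry protons across membranes, but severe effects generally require several millimolar, so any loss at 1 mM is probably modest. If indole did nothing, the two acid conditions would match. An unrelated lacZ reporter induced at pH 5.5, with and without indole, would reveal general suppression.

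Students should see low, similar values in both pH 7 conditions, the highest value at pH 5.5 with ethanol, and roughly half that at pH 5.5 with indole. If twentyfold is the reporter induction at 30 minutes, the relative units will be about 1, 1, 20 and 10–11, respectively. If it is the rate change, expect the same ordering over a smaller range, roughly 1, 1, 5 and 3.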